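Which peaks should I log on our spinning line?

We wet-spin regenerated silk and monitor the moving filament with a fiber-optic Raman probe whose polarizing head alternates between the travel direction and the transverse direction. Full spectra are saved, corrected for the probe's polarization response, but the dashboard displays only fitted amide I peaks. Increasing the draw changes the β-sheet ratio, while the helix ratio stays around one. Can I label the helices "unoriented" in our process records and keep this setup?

Add the helical bands near 1266, 1241 and 1416 cm⁻¹ before you assign that label. Your filament may carry both α- and 3₁-helices. Aligned along the travel direction, the former strengthen parallel amide I and the latter strengthen transverse amide I. They overlap near 1658 cm⁻¹, so your ratio could stay at one while both become well ordered. Amide III balances at a different mixture and can expose that order.

Reprocess each saved pair in a single fit spanning 1150–1750 cm⁻¹, with common peak positions, widths and shapes and no separate normalization. Log P = (I∥ − I⊥)/(I∥ + I⊥) from the heights, taking error bars from repeated readings at steady draw.

If 1266 and 1416 depart clearly from zero while 1658 stays there, record oriented helices, probably a mixture. Make sure the 1266 result holds when you vary its neighbors' widths. Expect your aligned sheets to push 1241 positive regardless, so that band alone leaves the question open. Reserve "consistent with random" for runs in which every helical band is convincingly isotropic. This masking has little direct evidence behind it, so let your archived spectra show whether it occurs on your line.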